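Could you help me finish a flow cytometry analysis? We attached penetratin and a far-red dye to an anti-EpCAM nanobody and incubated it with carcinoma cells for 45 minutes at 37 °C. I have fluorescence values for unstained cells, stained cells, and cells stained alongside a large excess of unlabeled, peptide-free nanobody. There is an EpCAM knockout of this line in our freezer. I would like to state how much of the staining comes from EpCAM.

Most people would start by subtracting the competed tube from the stained tube. With penetratin on the probe, however, the competitor may also remove staining unrelated to EpCAM, so that difference is not even a safe minimum.

Thaw the knockout and stain both lines with and without competitor in one session. The competed knockout tube is the essential addition. Keep cell numbers, concentrations, timing, temperature and detector settings identical.

Using mean fluorescence on a linear scale, calculate:

EpCAM signal = (parental stained − parental competed) − (knockout stained − knockout competed).

Carry the replicate errors from all four terms, and divide by autofluorescence-corrected parental staining to get the EpCAM share. The two competed values should agree. If the parental one stays higher, titrate competitor on both lines and call the estimate approximate.

Include dye-labeled nanobody without penetratin, which should compete away almost fully and hardly stain the knockout. This correction rests on limited radiotracer evidence and is unvalidated, so let your knockout pair show whether it matters at staining concentrations.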